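An identifying mark can be shared by populations that were missing when its meaning was established.

In blood analysis, the surface protein CD45 is used to recognize and remove white cells. Some circulating cancer cells also have it, probably by transfer from white-cell vesicles. They are filed as white cells, and the cancer count comes out low.

In gut microbiology, a set of genes is used to recognize bacteria that convert bile acids. In people with a shortened bowel, several are found with almost no conversion, probably because other microbes have related genes. The capacity is overestimated.

The mechanisms differ, but each error comes from equating a mark with an identity.

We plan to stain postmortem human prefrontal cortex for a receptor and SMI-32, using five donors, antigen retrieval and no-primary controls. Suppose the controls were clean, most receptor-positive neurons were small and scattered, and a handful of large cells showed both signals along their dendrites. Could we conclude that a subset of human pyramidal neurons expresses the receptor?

That conclusion would rest on a lone mark, whose other carriers would be absorbed into the named group.

| Mark | Assumed carrier | Other carrier |
|---|---|---|
| CD45 | White cells | Some cancer cells |
| Pathway genes | Converting bacteria | Probably nonconverters |
| SMI-32 | Pyramidal neurons | Large multipolar neurons, in macaques |

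The macaque cells are probably interneurons, and can suggest pyramidal expression where there is none. In human tissue this is grounds for suspicion, since even a rare equivalent could explain the entire handful. Clean controls would not help, because the staining would be real.

We could report only large SMI-32-positive neurons of undetermined type, without adding "putatively pyramidal." To go further, trace them in confocal stacks, looking for a pyramidal soma and one dominant dendrite directed at the pia. Also test the receptor against neurogranin in the same area, confirming that the large receptor-positive cells remain visible. Pyramidal shape with overlap would support the claim, while multipolar shape without overlap would point to interneurons.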